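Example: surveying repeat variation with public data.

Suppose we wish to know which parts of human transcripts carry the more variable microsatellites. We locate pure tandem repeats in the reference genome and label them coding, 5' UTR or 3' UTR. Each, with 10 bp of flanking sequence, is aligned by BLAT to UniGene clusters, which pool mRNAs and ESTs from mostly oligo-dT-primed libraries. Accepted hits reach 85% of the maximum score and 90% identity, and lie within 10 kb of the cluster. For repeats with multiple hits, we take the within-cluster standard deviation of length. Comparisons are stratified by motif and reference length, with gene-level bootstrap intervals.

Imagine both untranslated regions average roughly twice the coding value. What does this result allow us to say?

If this conclusion turned out wrong despite the stratification and bootstrap, I would look first at sequencing depth, which neither addresses. Oligo-dT libraries cover 3' ends most deeply, and a repeat seen only two or three times often misses its rarer alleles and returns a standard deviation of zero. That could appreciably inflate the 3' UTR value relative to coding sequence. But the same libraries generally cover 5' UTRs no better than coding regions, and often worse. A depth artefact should therefore put the 5' value at or below the coding value. You find it doubled too, so depth is an unlikely explanation for the shared excess, although it could affect how the two UTRs rank.

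The other step those controls cannot see is the production of the reads, since reverse transcription, cloning and single-pass sequencing can all alter apparent repeat length. Those errors depend mainly on motif and tract length, which you have matched. To create your result, they would have to be about twice as large at both ends of the transcript for comparable repeats. A shared error floor is more likely, and would tend to shrink the ratio.

You can reasonably say that, among the expressed repeats sampled, microsatellites in both UTRs are more variable in length than comparable coding ones, by about twofold on this measure. That fits stronger purifying selection against frameshifts and altered protein length. It does not establish different mutation rates, and the standard deviations are a comparative index rather than population allele frequencies.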